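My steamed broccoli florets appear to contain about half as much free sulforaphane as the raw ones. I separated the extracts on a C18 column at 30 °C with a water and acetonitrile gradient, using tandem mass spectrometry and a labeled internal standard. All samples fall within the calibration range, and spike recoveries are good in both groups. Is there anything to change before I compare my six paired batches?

You can go ahead with the comparison. Sulforaphane can be lost during gas chromatography, where minutes in a hot column break it down and call for an oven hold at 150 °C. Your separation takes place in liquid at 30 °C, so that cause is absent and your settings can stay.

Convert the calibrated concentrations to amounts per gram of dry tissue, since steaming can change water content. Calculate the steamed-to-raw ratio for each batch, then report the geometric mean and its confidence interval as the change in free sulforaphane.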